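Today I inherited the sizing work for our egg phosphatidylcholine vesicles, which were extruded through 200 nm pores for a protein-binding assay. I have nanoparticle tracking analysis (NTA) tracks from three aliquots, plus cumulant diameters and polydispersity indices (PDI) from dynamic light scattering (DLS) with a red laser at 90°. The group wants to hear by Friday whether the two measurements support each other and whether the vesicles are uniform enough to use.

The standard move would be to convert NTA to intensity with the thin-shell factor, but that could make a broad batch look uniform. With our optics, the factor peaks around 225 nm and disappears around 350 nm, which probably trims both tails. I would expect a relative variance some 40% short of the PDI, with no real improvement in the means. I might even pass the 0.1 cutoff while DLS reads nearly 0.2.

So I will keep the number weighting. Sizing each track directly tends to exaggerate the spread, so I will fit by iterative maximum likelihood, starting flat and stopping once chi-squared for the mean squared displacement histogram changes by less than 1%.

From the bin fractions pᵢ and diameters dᵢ, I need m = Σpᵢdᵢ and RV = Σpᵢ(dᵢ − m)²/m². I expect m to be up to 20% below the DLS diameter, and RV within roughly 0.05 of PDI. Those margins are only empirical. Friday's report will show all three aliquots with weightings labelled, and my verdict will rest on RV and PDI together.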